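Dear student,

Count every peak in an Arctic PCR survey of the diatom Pseudo-nitzschia, and you may record one species too many. The supposedly genus-specific primers also amplify a cold-water diatom from another genus, whose product has a perfectly believable length. Only identification against sequenced references exposes it. A test's specificity depends on what else lives in the sample.

That brings me to your project.

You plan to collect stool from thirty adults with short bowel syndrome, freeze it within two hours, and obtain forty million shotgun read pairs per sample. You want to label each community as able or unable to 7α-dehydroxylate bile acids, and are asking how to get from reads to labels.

You too will be recognising organisms by sequence among unusual neighbours, and any neighbour that matches will swell the tally. Your primers, in effect, are the bai reference genes. Your stray diatoms are probably bacteria carrying other members of the same enzyme families.

In these patients, baiA, baiB, baiCD, baiF and baiH can turn up together in stool nearly devoid of secondary bile acids. Even demanding all five would make deficient communities look capable.

Unlike the diatom surveyor, you already have sequences, so your remedy lies in choosing the gene. Let baiE decide. Finding baiG or baiI strengthens the call, but their absence doesn't exclude production, so inspect those alignments. Include references from Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25, or you cannot trust your negatives. Start at 80% identity over 30 residues, with two independent fragments per gene. Please don't substitute a looser cutoff for those references, as it can let in baiE-like genes outside complete operons. This rule rests on little evidence, so measure bile acids in a subset, where positives should be rich in deoxycholic and lithocholic acids.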